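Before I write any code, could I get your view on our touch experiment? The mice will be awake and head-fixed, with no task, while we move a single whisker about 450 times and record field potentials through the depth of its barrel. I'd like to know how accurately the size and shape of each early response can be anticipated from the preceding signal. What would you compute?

I would compute two features from one contact near layer 4, and put the effort into choosing the frequency band. The familiar 1–5 Hz measure makes awake barrel cortex look less predictable than it is. Fitting the band per recording improves held-out variance explained by roughly half.

First put 30% of trials aside, and avoid filtering that carries the response backward. Your targets are two principal components of the first 25 ms, after subtracting onset voltage, with each component's weights split into quintiles.

One feature is activation, the average voltage over the final 10 ms before movement minus the average from −1000 to −200 ms. The other is power from 1 Hz to an adjustable ceiling, divided by 1–50 Hz power, over the preceding 2 s.

Predict quintile means with a Gaussian-kernel support vector machine (scale 3, box constraint 1). Try ceilings from 5 to 40 Hz under five-fold cross-validation, expecting a winner near 27 Hz. Then freeze that choice and report variance explained on the untouched trials, alongside the shuffled-label score.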